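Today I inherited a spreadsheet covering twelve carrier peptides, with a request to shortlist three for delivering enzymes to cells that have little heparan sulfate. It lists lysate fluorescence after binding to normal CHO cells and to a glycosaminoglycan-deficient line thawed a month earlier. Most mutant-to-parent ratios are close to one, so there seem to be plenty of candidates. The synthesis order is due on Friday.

I cannot rank on these ratios yet. Cells making heparan sulfate can overtake even a fresh mutant stock within weeks, pushing every ratio towards one, and lysates would never show me why. I could end up ordering peptides that need the very sugar our targets lack.

I will rerun binding with parallel 10E4 antibody staining for heparan sulfate, checking both lines by flow cytometry. If the mutant contains positive cells, I will subclone at 0.5–1 cell per well and rank using a confirmed negative clone and a positive sibling. The order should wait.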